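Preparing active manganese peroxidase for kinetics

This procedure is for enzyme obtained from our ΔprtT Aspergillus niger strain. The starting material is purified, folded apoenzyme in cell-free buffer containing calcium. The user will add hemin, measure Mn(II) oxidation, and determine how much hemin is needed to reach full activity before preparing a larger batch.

In growing ΔprtT cultures, a hemoglobin boost can be mistaken for heme shortage, since heme-free soy or milk can give as much activity. That outcome differs between labs and should be checked in each production strain. Here the protein lacks its cofactor and no cells are present to make it, so add hemin as usual.

1. Dissolve hemin freshly in a little dilute sodium hydroxide, because it dissolves poorly in neutral water.
2. Add zero, 0.5, 1, 1.5 and 2 molar equivalents to portions of apoenzyme. This range spans the one heme that each molecule binds. Keep the mixtures buffered so that the alkali does not damage the protein.
3. Incubate them cold and dark until activity stops rising, so that binding has time to finish.
4. Remove unbound hemin by chromatography, because it can contribute a peroxidase-like signal.
5. Assay each portion and subtract a matching hemin-only blank carried through the same steps, to account for any carryover.
6. Prepare the large batch with the lowest hemin ratio that reaches the activity plateau.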